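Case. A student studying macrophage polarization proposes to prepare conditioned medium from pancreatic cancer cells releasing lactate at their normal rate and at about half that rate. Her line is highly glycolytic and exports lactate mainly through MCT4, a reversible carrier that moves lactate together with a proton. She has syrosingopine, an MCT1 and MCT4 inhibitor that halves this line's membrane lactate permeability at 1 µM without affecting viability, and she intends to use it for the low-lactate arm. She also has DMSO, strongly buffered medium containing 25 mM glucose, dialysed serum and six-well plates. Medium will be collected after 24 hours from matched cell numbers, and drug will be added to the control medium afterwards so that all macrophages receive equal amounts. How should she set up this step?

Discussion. The proposal assumes that halving lactate permeability halves lactate release over a day. Drug carryover is already matched, toxicity is excluded at this dose, and dialysed serum removes most background lactate. Abundant glucose and strong buffering make exhaustion or acidification unlikely to equalize the arms. The remaining question is whether export actually limits output.

Lactate is made by glycolysis and leaves through a passive carrier at a rate set by permeability and the lactate and proton gradients. When permeability is halved, export initially falls, but continued production raises internal lactate until the steeper gradient restores it, though studies disagree on this recovery, with some cell types showing persistently lower output. A lasting reduction requires the cells to make less lactate, oxidize it or store it.

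Rough, typical figures rule out storage. A million cells contain about 2 µL of water, so an extra 20 mM inside holds only 40 nmol, whereas a highly glycolytic culture of that size can release around 10 µmol daily. The pool should therefore readjust within minutes to an hour. Accumulated lactate and acid could slow glycolysis, but nothing stated suggests that they would halve it. Most likely, the two media would contain similar lactate at 24 hours, and equal macrophage responses would be misread as evidence that lactate is irrelevant.

A very short collection would capture the transient difference but barely condition the medium. A much higher dose might reduce output, but by backing up metabolism, with a risk of changing other secreted factors. Restricting glucose has a similar drawback.

The student should therefore omit syrosingopine and set the lactate difference after collection. She should condition one untreated pool for 24 hours, measure its lactate, and dialyse it against fresh medium using a low cutoff membrane. After splitting it, she should restore sodium L-lactate to the full or half concentration, matching pH and sodium between arms. Because dialysis also removes other small metabolites, some undialysed medium should be tested alongside to show whether full restoration reproduces its activity. This gives the macrophages the intended twofold difference in lactate on an identical background.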